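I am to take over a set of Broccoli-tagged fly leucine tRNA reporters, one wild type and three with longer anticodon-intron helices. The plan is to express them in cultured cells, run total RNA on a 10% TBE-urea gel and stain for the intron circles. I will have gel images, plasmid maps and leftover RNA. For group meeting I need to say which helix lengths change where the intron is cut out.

Band height won't settle this. In this reporter, two extra A-U pairs in the helix slow the circle while its junction stays the same, and nobody knows why. My other extensions could really move a cut, so each shifted circle needs its own sequence.

First I'll write out every circle's expected sequence and length with the cuts left in place, counting any bases inserted within the intron. Then I'll reverse transcribe wild-type and mutant RNA and amplify across the junction with divergent primers. Products spaced by one circle length would support circularity. I'll sequence them and align each to its own precursor, looking for exon bases gained or intron bases lost.

I should expect doublets too, even in the wild type. A bulk read might represent just one band, so I'll try excising and sequencing each. Even matching reads could come from nicked circle or carry-over.

Only constructs with altered junctions go on my slide as moved cuts. Any shift I haven't sequenced by the meeting goes down as "migration differs, cause undetermined."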